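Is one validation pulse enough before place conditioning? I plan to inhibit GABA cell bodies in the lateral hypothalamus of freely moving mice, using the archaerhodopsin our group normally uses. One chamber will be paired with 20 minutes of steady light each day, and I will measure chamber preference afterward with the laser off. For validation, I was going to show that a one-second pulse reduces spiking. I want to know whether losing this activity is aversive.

A preference score accumulates from the animal's experience over entire pairings, so it cannot reveal which minutes were inhibited. Your pulse covers only the first second.

That gap matters elsewhere. When VTA GABA cell bodies receive 10 mW in restrained mice, eArch3.0's influence on accumbens oscillations tails off over a minute, while eNpHR3.0's continues for half an hour. Not every lab gets the same result, and for your hypothalamic cells fading is something to watch for and measure.

Record light-responsive units in a few mice for all 20 minutes at your working power. Express each bin as a percentage of light-off firing during comparable behavior, and test against 100% with Bonferroni-corrected one-sample t tests. Pay most attention to the last minutes, then look for rebound after the light ends. Also separate early from late behavior within pairings, and illuminate fluorophore-only controls identically.

Should firing return or rebound, try shorter pairings or validate an alternative such as eNpHR3.0. If suppression is steady, condition with the opsin you already use.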